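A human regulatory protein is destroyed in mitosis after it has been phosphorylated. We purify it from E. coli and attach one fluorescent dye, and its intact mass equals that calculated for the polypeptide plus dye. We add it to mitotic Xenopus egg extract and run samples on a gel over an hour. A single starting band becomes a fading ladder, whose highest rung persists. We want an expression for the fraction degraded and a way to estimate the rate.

Begin with what the scanner sees. Every molecule has one dye, so the background-corrected signal of band i is Sᵢ(t) = cNᵢ(t), where Nᵢ is the number of molecules in that band and c is constant for a scan in the linear range.

Next, phosphorylation transfers molecules between bands without changing their total, whereas proteolysis lowers the total. With equal sample volumes, summing the bands and dividing by the starting sum cancels c:

F(t) = ΣSᵢ(t) / ΣSᵢ(0).

The fraction degraded is therefore 1 − F(t). Following only the starting band would wrongly count shifted molecules as destroyed.

Then consider whether the starting state biases F. If intermediate forms are vulnerable and the highest form is protected, survival depends on the time spent in between. Protein translated in reticulocyte lysate can arrive partly phosphorylated, cross that interval sooner and leave an inflated residue. Such substrate calls for a parallel portion treated with bead-bound alkaline phosphatase, cleared on a desalting column and compared with untreated material.

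Here the protein never met reticulocyte lysate, and its mass leaves no room for phosphate, which would add about 80 Da per group. It has no head start, so the ordinary calculation applies without pretreatment.

To obtain the data, add 2 µL of protein to 18 µL of extract at 25°C and withdraw 2 µL at each time, including zero. Run interphase and proteasome-inhibited reactions alongside it.

Finally, let P be the plateau of F. If the loss is roughly exponential after a lag L, then for later times:

F(t) = P + (1 − P)exp[−k(t − L)].

Fit this curve and report the degradable fraction, 1 − P, together with the apparent rate constant k. Repeat across extracts with calcium and EGTA held constant. The plateau describes behavior in extract and does not establish protection in cells.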